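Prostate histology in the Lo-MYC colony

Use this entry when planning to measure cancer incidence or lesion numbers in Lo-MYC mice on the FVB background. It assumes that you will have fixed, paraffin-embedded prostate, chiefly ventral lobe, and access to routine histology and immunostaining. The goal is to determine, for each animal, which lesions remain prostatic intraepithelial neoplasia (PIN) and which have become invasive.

Never call invasion without stromal extension. Cribriform PIN in these animals often lacks almost all smooth muscle actin (SMA) while retaining some basal cells, so sheath loss alone can overstate cancer.

1. Prepare consecutive sections with H&E, SMA (clone 1A4, 1:1000), and keratin 5 or p63. This lets you follow one border across stains.
2. Inspect benign glands first. They must be positive for absent staining elsewhere to mean anything.
3. Locate suspect edges with SMA, then look for stromal extension and basal cells. Search closely, as flattened cells are easily overlooked.
4. Assign cribriform PIN to luminal bridging without stromal entry, even when SMA is scant. Document complete gaps, since it is unsettled whether they mark the start of invasion.
5. Assign apparent microinvasion to small buds or nests crossing SMA-free regions into stroma, including those with basal cells. Marked atypia is unnecessary, as these foci show less than PIN does.
6. Assign unequivocal carcinoma only to infiltrating glands without basal cells. Confirm on a deeper section, because one plane can miss them. Most microinvasion will not meet this standard.
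7. Before omitting routine basal stains, code lesions from several mice, suspected microinvasion included. Read H&E and SMA, counting all stromal extension as carcinoma, then reread blind with basal loss also required. If calls match for every lesion, limit basal stains to doubtful foci. If they differ, retain the stains and both categories.

Is this sure to give the true cancer count? No. It is workable but has not been shown to be more accurate. Muscle might recede before invasion, or invading foci might carry basal cells from their parent gland. Both possibilities predict a lower second count in step 7, so that result cannot choose between them. To keep your data useful in either case, always tabulate apparent microinvasion and unequivocal carcinoma separately.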